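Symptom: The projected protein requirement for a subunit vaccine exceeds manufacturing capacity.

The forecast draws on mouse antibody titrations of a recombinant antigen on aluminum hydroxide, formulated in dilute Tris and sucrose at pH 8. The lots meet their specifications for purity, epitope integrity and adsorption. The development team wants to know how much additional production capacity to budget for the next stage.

Action: Before buying capacity, find out whether a lack of salt has inflated the dose. An adsorption specification cannot reveal this, since equally well-bound preparations can differ considerably in potency.

Sum concentration times charge squared over all ions in the finished vaccine, including the gel's contribution, and halve it. This ionic strength is only around 5 mM for 10 mM Tris at pH 8, whatever the sucrose content.

Prepare a lot containing 140 mM NaCl, 5 mM Tris and 2% sucrose at the same pH. Match mixing and holding times, then confirm solubility, epitopes and consistent settling. Tolerate a modest fall in adsorption.

Titrate both lots in mice at three antigen levels covering two orders of magnitude, with equal aluminum and an antigen-only control. Rebuild the forecast around whichever gives the stronger antibody curve, preferably backed by a functional assay.

The required dose could shift by an order of magnitude, but that estimate is loose and may not carry over to other proteins or species. Budget no saving until you have measured it.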